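Ask a microbiologist, and you'll probably hear that loosening a bacterium's surface with EDTA should help a wall-binding probe get in. Yet some species that label without it go dark with it. Possibly it removes the layer bearing the binding sites, or metal ions that binding needs.

Now think of ancient DNA. You add enzymes to destroy uracil-containing junk in a sequencing library, and they also attack the uracils that mark your sample as old. Yield looks fine, but the mark can disappear from one end of the reads. In each case, an intended improvement manufactures an absence.

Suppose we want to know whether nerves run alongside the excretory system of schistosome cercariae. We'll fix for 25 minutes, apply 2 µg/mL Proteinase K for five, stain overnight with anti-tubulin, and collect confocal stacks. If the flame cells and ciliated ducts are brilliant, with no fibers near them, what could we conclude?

Notice that we'd be claiming an absence after a treatment that takes things away. The protease is our EDTA, neural labeling is our mark of age, and those brilliant cilia are the comforting yield. The chemistry differs, so analogy alone can't say what will vanish. But we know that this digestion often abolishes neural tubulin labeling while sparing cilia. We might declare the region nerveless when we simply couldn't see its nerves.

Don't digest longer, and don't merely switch to anti-synapsin, because Proteinase K impairs that stain too, probably by digesting the epitope. Compare tubulin staining with and without enzyme, structure by structure. Then locate the nerves with the Drosophila synapsin monoclonal, fixing for 2 hours in 4% formaldehyde and permeabilizing for 20 minutes in 1% SDS in PBS, with no protease at all.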